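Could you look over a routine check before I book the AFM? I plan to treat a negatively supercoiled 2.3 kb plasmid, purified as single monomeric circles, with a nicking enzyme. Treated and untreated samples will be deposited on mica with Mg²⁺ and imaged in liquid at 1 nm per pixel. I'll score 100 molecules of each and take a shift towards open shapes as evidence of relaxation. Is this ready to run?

You are judging torsional strain from an adsorbed shape, and adsorption can remove so much coiling that another source of folding dominates. In small right-handed four-node catenanes on this surface, nicked molecules actually look more clustered than supercoiled ones, probably because interlinking encourages a positive loop that negative supercoiling opposes.

That reversal needs a second ring threaded through the first, and your circles are single. Nicking releases their supercoils and leaves no link to fold them up again.

Go ahead, then, and read the images as you intended. Expect the untreated plasmid to show only about two crossings per molecule with Mg²⁺, but the nicked form is still the more open. Count self-crossings in both samples and compare the distributions, taking a shift towards zero as relaxation.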